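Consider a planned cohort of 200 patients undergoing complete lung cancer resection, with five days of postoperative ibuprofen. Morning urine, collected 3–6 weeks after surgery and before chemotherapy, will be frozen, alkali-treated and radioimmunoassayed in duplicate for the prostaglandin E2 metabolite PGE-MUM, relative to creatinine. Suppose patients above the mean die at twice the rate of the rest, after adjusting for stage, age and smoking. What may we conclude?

Ibuprofen suppresses prostaglandin synthesis as well as pain, so it could distort this marker. However, it inhibits cyclooxygenase reversibly and has a half-life of about two hours. At least two weeks separate the last scheduled dose from collection, leaving no meaningful direct effect.

Alkali would destroy native prostaglandin E2, but here it deliberately converts the urinary metabolite into the stable bicyclic form that the assay recognizes. Freezing preserves the sample, and modest handling losses unrelated to outcome would tend to weaken an association rather than create one.

Creatinine corrects for dilution but also reflects muscle mass, so wasted patients can have higher ratios. To explain doubled mortality alone, wasting would have to largely determine who exceeds the mean. It may contribute, but differences in muscle mass are usually smaller than the severalfold spread in prostaglandin metabolite excretion, and age and stage adjustment absorbs some of them.

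Provided the confidence interval excludes no effect, elevated postoperative PGE-MUM relative to creatinine is a prognostic marker in this cohort, associated with about twice the death rate independently of stage, age and smoking. This does not establish that residual tumour produces the prostaglandin, that it causes the deaths, or that inhibiting it would improve survival.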